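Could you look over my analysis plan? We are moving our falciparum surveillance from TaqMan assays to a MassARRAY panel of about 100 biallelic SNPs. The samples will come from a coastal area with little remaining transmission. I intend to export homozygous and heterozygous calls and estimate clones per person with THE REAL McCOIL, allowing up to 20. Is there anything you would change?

Yes, use a locally realistic maxCOI and a starting value within it, and report both. In simulated low-transmission falciparum data, the categorical method with a cap of 20 and the default start of 15 assigns teens to some single-clone samples lacking heterozygous calls. Matching the true maximum improves accuracy there, and your MassARRAY calls feed the same model. Try the highest clone count in earlier, independent local reports, although that choice has no established benefit. Then compare your final estimates with heterozygous counts, and flag high values in samples with none as likely artifacts.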